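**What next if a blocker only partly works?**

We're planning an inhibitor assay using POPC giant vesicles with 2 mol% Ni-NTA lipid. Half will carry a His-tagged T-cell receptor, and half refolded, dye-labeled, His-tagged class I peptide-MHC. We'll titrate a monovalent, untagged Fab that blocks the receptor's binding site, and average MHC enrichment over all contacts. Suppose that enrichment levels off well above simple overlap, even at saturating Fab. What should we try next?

**Best answer**

People will suggest that the antibody is bridging vesicles, but a monovalent Fab can't crosslink two receptors. Consider instead that you expect complete inhibition to abolish the signal, which holds only if the targeted interaction is its sole source. A membrane-bound protein can also be retained by its own kind on the opposite membrane, probably because confinement allows many individually weak bonds to act at once.

Your average includes junctions between two MHC vesicles, where a receptor blocker has nothing to act on. They could leave a plateau that makes a fully effective Fab look partial, and send you hunting for a better one.

So next, leave out the receptor. Refolded, dye-labeled class I peptide-MHC can make Ni-NTA vesicles cling together and become enriched where they meet, even though many comparably tagged proteins don't. Image your MHC vesicles alone at the assay loading, with and without Fab, and include CD58 alone as a negative control. Take background-subtracted contact intensity over the sum of both free membranes. A value above 1, with a lipid dye near 1, indicates self-binding.

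Then repeat the titration with a distinct lipid dye in the receptor vesicles, across at least three preparations. If self-binding explains the plateau, MHC–receptor contacts should disappear or fall toward 1 while MHC–MHC contacts stay enriched. Build the inhibition curve from the MHC–receptor contacts alone.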